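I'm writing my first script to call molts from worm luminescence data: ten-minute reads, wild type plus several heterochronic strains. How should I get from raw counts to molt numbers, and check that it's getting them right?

Use a simple threshold on detrended traces, and check it against hand scoring. Keep one row per well and time point, with real timestamps and a separate plate map. Subtract the median blank, floor the values at a small positive number, and take logs, because the signal grows enormously during development. Find hatching as the first sustained rise above background, and smooth with a three-point running median.

Estimate the feeding baseline with a rolling 75th percentile over about eight to ten hours, then subtract it. As starting values, open a trough when the signal falls below half of baseline and close it when it recovers above 70%. Using two thresholds stops noise from splitting one molt in two. Merge troughs less than 30 minutes apart and require at least four consecutive reads. Wild-type molts last roughly two hours at 20 °C, so widen the baseline window if mutant molts are much longer.

Require recovery before counting a completed molt, and never force the script to find four, since that would erase your phenotype. Flag terminal drops, incomplete dips, abrupt spikes, very long troughs and traces that end too early as uncertain. Give a steep rise that replaces an expected trough its own flag. It can mark a molt in which the pharyngeal cuticle failed to shed, so counting only troughs would falsely suggest an early exit from molting. A rise after the final completed trough points more towards bursting. Stop calling once progeny start to contribute signal. Save each trough's start, end and depth along with the count.

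To validate, plot every well with its calls shaded. Tune on one batch, freeze the settings, and test on about 20 fresh traces per strain that you have scored blind to genotype. Report missed and false molts by strain, because good performance on wild type says little about shallow mutant dips. Nearly all healthy wild types should give four, and blanks none. Shift the thresholds by about 20% and review any wells whose counts change.

Finally, confirm unusual counts by watching some animals shed cuticles, since a trough only shows that feeding stopped. For rises, check the head and vulva by DIC in animals from those wells, because the defect may not appear on agar, and report confirmed shedding failures separately as attempted molts. If one strain defeats the script, blind manual scoring is perfectly acceptable.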